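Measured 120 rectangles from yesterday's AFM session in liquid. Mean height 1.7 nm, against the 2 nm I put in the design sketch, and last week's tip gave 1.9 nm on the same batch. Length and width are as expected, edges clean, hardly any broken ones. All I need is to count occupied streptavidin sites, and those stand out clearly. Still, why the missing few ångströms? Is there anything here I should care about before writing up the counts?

Nothing here should worry you, and you can go ahead with the counts. Heights of 1.7 and 1.9 nm are both normal for single-layer origami in liquid.

The 2 nm in your sketch is the nominal diameter of a DNA duplex, whereas AFM reports an apparent height under load. The tip compresses the DNA slightly, and it experiences different electrostatic forces over DNA and mica, so readings a few ångströms low are routine. A different tip, with its own radius, cantilever stiffness and effective imaging force, easily accounts for a 0.2 nm shift between sessions. Flattening can also shave off a little if the rectangles weren't masked out of the background fit. With the same batch, correct lateral dimensions and clean edges, there is no reason to suspect the structures, and no need to reimage.

For the write-up, give the value as an apparent height with its standard deviation, along with the imaging mode, probe and buffer. Score occupancy relative to the surrounding rectangle's surface, so that the session-to-session offset matters little, and apply one rule throughout for excluding broken tiles and ambiguous sites. Report occupied sites over total scorable sites, together with the number of rectangles. If you scanned any area repeatedly, count from the first good pass, since the tip can occasionally dislodge streptavidin.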